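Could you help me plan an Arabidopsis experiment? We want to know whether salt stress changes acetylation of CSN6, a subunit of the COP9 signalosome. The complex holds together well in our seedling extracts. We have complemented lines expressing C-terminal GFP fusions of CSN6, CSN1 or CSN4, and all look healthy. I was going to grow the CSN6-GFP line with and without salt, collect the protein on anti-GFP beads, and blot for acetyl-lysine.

A tagged protein can support normal growth and join its complex while carrying much less acetylation than the native form. CSN6-GFP could therefore give faint bands in both conditions and conceal a real response. Switching to a small epitope would not guarantee a fix.

Make your main preparation from the CSN1-GFP or CSN4-GFP line, where CSN6 is untagged. Choose whichever recovers more CSN6 and keeps the bait clear of its band.

Purify the intact complex from control and salt-treated seedlings, then split each eluate between a silver stain and blots. Check that your gel separates CSN6 from its neighbors, and identify the band by mass spectrometry. Probe with two independent anti-acetyl-lysine antibodies, since their site preferences differ. Compare treatments as acetyl signal at native CSN6 divided by CSN6 recovered.

The evidence for this precaution comes from one yeast protein, so your fusion may be harmless, and a partner's tag could have effects too. Before relying on CSN6-GFP, run it beside the untagged protein and compare their normalized signals.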